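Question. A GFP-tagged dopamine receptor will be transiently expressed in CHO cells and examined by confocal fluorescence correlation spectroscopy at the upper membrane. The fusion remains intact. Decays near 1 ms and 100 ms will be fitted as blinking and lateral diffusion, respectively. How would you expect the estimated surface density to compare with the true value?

Model answer. The sampled region is far thicker than the structure of interest, so anything adjacent can enter its total. Selenite clinging to algae is likewise reported as internal when whole cells are extracted. Here the extra material would be receptor just beneath the surface, making the density, and the fitted dark fraction, probably too high.

With adrenergic receptors, diffusion of intracellular, membrane-bound protein can give a millisecond decay without any free tag. For this receptor that is a suspicion, tested by doubling the pinhole diameter. An unchanged fast time would support blinking. A longer one calls for slow 2D plus fast 3D diffusion, multiplied by a microsecond photophysics term, with only the slow component assigned to the surface.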